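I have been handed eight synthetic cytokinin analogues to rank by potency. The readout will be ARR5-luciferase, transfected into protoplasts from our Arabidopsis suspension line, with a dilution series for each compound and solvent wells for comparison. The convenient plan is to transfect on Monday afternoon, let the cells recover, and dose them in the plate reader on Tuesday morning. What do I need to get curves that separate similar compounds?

Waiting until Tuesday would brighten my solvent wells and remove much of the induction I need for ranking. Whether leftover luciferase or a less responsive plasmid is to blame, the schedule has to move. Even early, the reporter responds weakly by itself, but 0.5–2 µg of ARR2 plasmid per 3 µg of reporter enlarges the response roughly sevenfold or more. Any later inhibitor tests will need wells with and without ARR2, since it conceals inhibition by ARR4, ARR7 and ARR15. For this ranking, I will include ARR2, transfect on Monday morning and start reading six hours later.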